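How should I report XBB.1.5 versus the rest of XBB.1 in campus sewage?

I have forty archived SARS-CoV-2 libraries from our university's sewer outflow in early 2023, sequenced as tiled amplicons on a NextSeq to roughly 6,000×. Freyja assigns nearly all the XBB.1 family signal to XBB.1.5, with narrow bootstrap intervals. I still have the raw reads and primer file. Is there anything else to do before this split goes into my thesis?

The genomes in sewage usually differ from their lineage's root, and some carry mutations found in neighboring lineages. With one barcode per lineage, Freyja can absorb those differences by shifting abundance between parent and child, in either direction. High depth and narrow intervals cannot rule this out, because neither tests the references.

Re-estimate with WEPP, which fits individual haplotypes:

1. Supply reads, primers, the reference genome and a complete, lineage-labeled mutation-annotated tree covering early 2023, including inferred ancestors.
2. Mask bases under Phred 20 and Illumina alleles under 0.5%. Group haplotypes that differ only where you lack coverage.
3. Place reads by parsimony, giving each the weight 1/[(1 + mismatches) × number of equally good placements].
4. Score nodes by summed read weight times the square root of the genome fraction those reads cover. Take the best, subtract its reads from other scores, and repeat for up to 300 nodes.
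5. Expand to about 5,000 candidates by adding neighbors. Find proportions minimizing the depth-weighted absolute differences between observed and predicted allele frequencies.
6. Merge haplotypes under 0.5% into their nearest candidate, rarest first, and refit. Dropping them all together could erase a real cluster.
7. Add neighbors within two mutations of survivors, then fit and prune until stable, for ten rounds at most.
8. Sum into your two nonoverlapping groups, including aliased descendants. Pool them if indistinguishable haplotypes span both.

Flag alleles with a weighted residual over two standard deviations from the mean, depth above 60% of average, and error exceeding half the observed frequency. They suggest missing variants, poor selection or artifacts.

Validation is still limited, and a tree that misses local diversity may reduce the benefit. Test your split on simulated mixtures of real genomes, since lineage roots would hide the problem, and compare with clinical proportions, allowing roughly a week's lag.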